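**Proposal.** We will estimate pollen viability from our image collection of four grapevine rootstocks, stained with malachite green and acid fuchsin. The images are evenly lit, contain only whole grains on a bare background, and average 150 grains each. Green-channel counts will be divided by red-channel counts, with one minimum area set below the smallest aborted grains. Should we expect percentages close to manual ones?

**Review.** Counting everything above a small size invites impostors, much as clumps of bacteria in virus-treated cultures get scored as biofilm merely for being dark. In certain grapevines the impostors are little fuchsin-stained blobs, probably cytoplasm from viable grains, which register in green alone and push viability upward.

That error requires stained particles besides the grains, and your images contain none. Aborted grains lack the cytoplasm that shows in green, so a low minimum there admits nothing unwanted, while in red it properly keeps them in the total. I would expect close agreement with manual scoring. Keep the single cutoff, sum counts over about seven images to reach 1,000 grains per sample, and report 100 times the green count divided by the red.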